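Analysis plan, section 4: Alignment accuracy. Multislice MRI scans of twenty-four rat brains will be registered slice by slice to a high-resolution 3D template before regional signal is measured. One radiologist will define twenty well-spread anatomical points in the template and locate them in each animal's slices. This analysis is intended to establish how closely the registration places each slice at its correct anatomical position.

Landmark distances include the radiologist's placement error, which may exceed the registration error severalfold. A second reading would miss any habit of choosing the wrong spot or slice. We will therefore reserve reading time for a synthetic scan with known geometry.

We will reslice the template at a typical oblique angle and our slice spacing, rotate and shift each slice, apply warps drawn from real registrations, and alter the contrast. The saved transforms define the true slice-to-template mapping G. The complete pipeline, with settings unchanged, will estimate T. The radiologist will mark the unregistered synthetic scan blind, selecting slices herself.

For template point a, true synthetic position s and mark h, we will report three distributions of 3D distances in millimetres:

- Reader error is |G(h) − a|.
- Algorithm error is |T(s) − G(s)|.
- Combined error is |T(h) − a|.

Each animal's result will be labelled as combined error, with nothing subtracted. Values near reader error will be interpreted as probably reaching the evaluation's limit, while much larger values will prompt inspection of overlays. Synthetic algorithm error will be described as optimistic because the anatomy matches the template.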